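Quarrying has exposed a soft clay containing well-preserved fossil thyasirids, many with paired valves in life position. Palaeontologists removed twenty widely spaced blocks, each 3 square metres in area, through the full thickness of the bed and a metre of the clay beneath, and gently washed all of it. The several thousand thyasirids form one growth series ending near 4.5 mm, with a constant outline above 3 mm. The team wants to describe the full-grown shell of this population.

Start from how a large shell reaches the sorting tray. It must lie within the sampled area A and within the depth processed. If large shells occur at density d, and a fraction p lie within reach, the expected catch is dAp. Under random placement, the chance of finding none is exp(−dAp).

An absence is thus uninformative when either A or p is small. That can happen with box cores and surface sledges, where hundreds of small specimens may accumulate while larger ones escape.

These blocks passed through the whole bed and far into the clay below, so deep burrowers were included and p is effectively one. The area is 20 × 3, or 60 square metres. Putting the chance of an empty catch at 5% gives an upper density of about 3/60, or one large shell per 20 square metres, against thousands of small shells recovered. Patchiness would loosen this figure, but the wide spacing guards against it.

The straightforward reading follows. Describe the population as small-shelled, reaching about 4.5 mm, and take its full-grown form from the largest specimens.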